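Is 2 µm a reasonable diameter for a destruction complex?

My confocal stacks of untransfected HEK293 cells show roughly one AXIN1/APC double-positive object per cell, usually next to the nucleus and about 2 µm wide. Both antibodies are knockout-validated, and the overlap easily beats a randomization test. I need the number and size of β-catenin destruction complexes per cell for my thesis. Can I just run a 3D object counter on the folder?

HEK293 cells constantly produce adenoviral E1B-55k, which can pack endogenous AXIN1, APC, DVL2 and tankyrase into an aggregate beside the nucleus, generally one per cell and 1–4 µm wide. No transfection is needed. Your controls pass because both proteins really are there, but counting that body would inflate sizes and obscure dim foci.

Reports from different labs are mixed, and location alone cannot settle it, so test your own culture by co-staining E1B-55k. Set its threshold on cells lacking it, segment in 3D and fill the holes, since it forms a shell around the other proteins. Allow a margin for resolution and registration error. Report overlapping objects as E1B-associated, and remove them before thresholding fainter foci. Score aggregates, remaining foci and diffuse signal in at least 100 cells per condition. The remaining foci are only candidates.

Next, use two independent E1B-55k siRNAs and a control, immunoblot at about 72 hours, and see whether the bodies disperse. Mask any residual rods. Finally, confirm in an unrelated line without E1B-55k, because masking cannot release trapped protein.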